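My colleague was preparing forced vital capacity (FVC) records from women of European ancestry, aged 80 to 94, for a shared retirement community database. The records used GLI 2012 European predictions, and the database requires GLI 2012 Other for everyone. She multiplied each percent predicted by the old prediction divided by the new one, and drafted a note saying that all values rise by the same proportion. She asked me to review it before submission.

A hasty objection based on these women's ages would reject a correct note. Reversals can arise when a pooled curve is refitted with constant group weights and absorbs an ancestry mix that changes with age. That apparently explains why GLI 2023 FVC predictions overtake European ones after about 78 in women and 91 in men.

Her destination, however, is GLI 2012 Other, which averages the four groups and keeps their shared age curve. Its predictions remain a fixed proportion below the European values. Her conversion and note are right, and she can submit them.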